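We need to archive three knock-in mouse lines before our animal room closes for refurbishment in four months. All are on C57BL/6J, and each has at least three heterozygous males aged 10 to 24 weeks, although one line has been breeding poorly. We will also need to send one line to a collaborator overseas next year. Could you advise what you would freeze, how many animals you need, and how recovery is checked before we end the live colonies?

I would freeze sperm from all three lines. Three heterozygous males of that age per line are enough, and wild-type C57BL/6J oocytes will give about 50% heterozygous pups on recovery.

- Freeze two males per line separately, ideally proven sires, keeping the third in reserve. Collection is terminal, so reconfirm genotypes first. Expect 10 to 20 straws per male, and split them between two tanks.
- Use the CARD method, with methyl-beta-cyclodextrin preincubation and reduced glutathione during IVF, because frozen C57BL/6J sperm otherwise fertilises poorly.
- Check each male's batch by IVF with three to five superovulated females, aiming for at least 20 to 30% two-cell embryos. Transfer 30 to 40 embryos per line into two recipients, and end each colony only after genotyping live carriers.

Freeze within the next month, since verification takes six to eight weeks and you may need a repeat. Start with the poor breeder and keep it mating. IVF often bypasses breeding problems, but if it fails, try fresh sperm or ICSI. Embryos, about 200 per line, are the better archive if you need to preserve homozygotes or multiple alleles.

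For your collaborator, send straws in two separate dry shipments, or two-cell embryos if their facility cannot do IVF. Arrange the transfer agreement and import permit early, and save a health report before the room closes.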